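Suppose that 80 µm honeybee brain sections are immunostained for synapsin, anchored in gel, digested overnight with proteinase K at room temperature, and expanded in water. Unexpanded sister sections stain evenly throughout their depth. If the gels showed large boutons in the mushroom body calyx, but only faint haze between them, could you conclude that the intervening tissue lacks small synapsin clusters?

Model answer. Poor antibody penetration is the obvious worry, but the evenly stained sister sections dispose of it.

What matters is that all labelling precedes a destructive step, as though nothing detectable could outlast it. Detection often needs only a small remnant. Alkali separates DNA strands, yet cleaned alkaline extracts of tuberculosis cultures can support a sequencing method that requires paired strands, for reasons still unknown.

Here the destructive step is digestion. Processing removes fluorescence and swelling dilutes the rest, so small clusters could vanish from the image while still offering binding sites. Their absence cannot be concluded.

In honeybee brain, a second antibody round after digestion can substantially improve signal, perhaps because epitopes or fragments of primary antibody remain. Before expanding, wash out the protease with PBS. Repeat anti-synapsin at 1:50, wash, and repeat the secondary at 1:250, each for two days at 4 °C. Then look for the clusters again, beside a control never exposed to primary.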